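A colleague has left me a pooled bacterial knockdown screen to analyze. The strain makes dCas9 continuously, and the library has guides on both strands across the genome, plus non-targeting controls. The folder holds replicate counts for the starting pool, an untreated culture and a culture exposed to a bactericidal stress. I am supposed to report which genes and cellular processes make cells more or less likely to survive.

I should first ask which guides were still present when the stress began. Strong guides, which pair with the coding strand, will mostly be gone for ribosomal genes. Keeping only that class would hide translation entirely. Template-strand guides repress gently enough to persist, yet these genes are sensitive enough to respond, so I'll analyze them separately as partial loss-of-function alleles.

From frequencies, I need log2(untreated/starting) for growth cost and log2(stressed/untreated) for response. I'll use coding-strand guides where at least two have reproducible untreated counts, and flagged template-strand scores for essential genes that lost theirs. Only non-targeting guides enter my null. Each gene gets Z = (gene mean − null mean)/null standard deviation, plus a Mann-Whitney test corrected for multiplicity.

Next I'll plot the weak guides by function. I expect a positive ribosomal shift with a modest growth cost, although direct evidence covers only antibiotics in one species. Flat scores settle nothing. Since slow growth alone can mimic enrichment, I'll want colony counts from mild inducible knockdowns before claiming protection.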